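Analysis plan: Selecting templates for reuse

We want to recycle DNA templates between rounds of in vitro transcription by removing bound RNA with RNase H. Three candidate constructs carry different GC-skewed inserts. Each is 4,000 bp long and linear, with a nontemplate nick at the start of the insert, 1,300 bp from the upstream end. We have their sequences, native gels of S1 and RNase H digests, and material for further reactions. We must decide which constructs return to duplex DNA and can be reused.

We will score hybrid removal and duplex recovery separately. A strand displaced from a nick can pair with itself, so an RNA-free template may still contain a gap. Loss of the S9.6 supershift will establish only that the hybrid is gone.

The deciding reaction will contain RNase H and S1 together, at an S1 dose that barely cuts nicked, untranscribed DNA. We will complete all combinations of nicking, transcription and the two enzymes.

Gaps should yield a 1,300 bp band and a smear at 4,000 − 1,300 − h, or 2,500 to 2,600 bp for hybrid lengths h of 100 to 200 nucleotides. We will express these products as a fraction of lane signal. Constructs exceeding their controls will be flagged, even if most DNA remains full length.

Because gap lifetimes are unknown, flagged constructs will also receive S1 at increasing delays after RNase H. Reuse will require both hybrid loss and background-level cleavage at the intended recovery time. Predicted flap folding will be supporting information only, since the evidence comes from one region and establishes no cutoff.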